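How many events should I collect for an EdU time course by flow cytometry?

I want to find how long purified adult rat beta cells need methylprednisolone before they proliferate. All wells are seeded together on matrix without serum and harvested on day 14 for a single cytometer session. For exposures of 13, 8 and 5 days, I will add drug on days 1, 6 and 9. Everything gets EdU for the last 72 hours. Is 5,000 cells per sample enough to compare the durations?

Your two shorter exposures begin on days 6 and 9, when these cells may already be unresponsive to glucocorticoids. They would still pass a viability gate. You could therefore see labeling only in the longest arm and conclude that the drug needs 13 days, when that arm was simply the only one started in time. No event count can separate duration from culture age in this design.

Give the arms a common early start and vary the harvest instead.

1. Seed onto 804G matrix. Use Ham's F10 with 50 µM IBMX, 2 mM glutamine, 0.5% lipid-rich albumin and 10 mM glucose.
2. Take a baseline live count on day 1 and begin vehicle or one concentration of 6α-methylprednisolone in the 0.1–1 µM range. Do not let this slide beyond day 3.
3. Change medium and drug every third day. Continuous exposure keeps drawing cells into the cycle for about two weeks, so the last harvest remains useful.
4. Harvest on days 6, 9 and 14, each with its own vehicle wells, after 72 hours in 10 µM EdU. Even the first pulse then begins two days after dosing, which allows for the lag before S phase.
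5. Fix each harvest, then stain and run them together, having checked that storage preserves your signal.
6. At each harvest, image whole parallel wells with Hoechst and propidium iodide. Divide live counts by vehicle and by baseline, because an EdU percentage cannot establish growth. Expect no gain on day 6 and around 1.5-fold by day 14.

The timing window has little independent support, so it is worth checking in your hands. Keep your days 9–14 arm and compare it with days 1–6 from the same preparation, each against its own vehicle. Labeling that rises only after the early start confirms a timing effect. If neither rises, look at dose, glucose and the EdU reaction.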